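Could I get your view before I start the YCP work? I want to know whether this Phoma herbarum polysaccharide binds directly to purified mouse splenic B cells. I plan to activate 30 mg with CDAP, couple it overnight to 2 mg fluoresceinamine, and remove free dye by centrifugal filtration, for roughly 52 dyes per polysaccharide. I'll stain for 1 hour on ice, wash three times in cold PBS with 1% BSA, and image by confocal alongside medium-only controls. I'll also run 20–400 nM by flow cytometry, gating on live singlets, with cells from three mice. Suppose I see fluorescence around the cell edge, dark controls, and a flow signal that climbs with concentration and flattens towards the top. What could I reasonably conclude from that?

Your B cells will spend the hour cold, with endocytosis and new protein synthesis essentially stopped, so they have little opportunity to drink in YCP or respond by making new receptors. The cold washes preserve that state, although weakly bound material will come off. If the cells warm while waiting at the microscope, they could cap and internalise the label within minutes. That would give patches and internal spots, however, and would not create a rim from nothing. Keep them cold and image promptly.

The cells also meet a modified polysaccharide, carrying about 52 dyes and possibly traces of free fluoresceinamine. Free dye is an unlikely explanation after filtration and three BSA washes, since it should wash away or give diffuse staining that keeps rising with concentration. Stickiness introduced by labelling is harder to exclude, because medium-only controls measure just autofluorescence. Still, the substitution is light for a very large polysaccharide, and simple hydrophobic sticking would be less likely to plateau in this range. Your live-singlet gate also removes the dead cells and clumps most prone to it.

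You could reasonably conclude that labelled YCP binds directly to the B-cell surface, with apparently saturable binding, provided the main population shifts and the detector remains on scale. Treat the half-maximal concentration as an apparent value, since binding may be multivalent and you measure after washing. Competition with excess unlabelled YCP would be the next step to show that native YCP uses the same sites, while identifying a receptor would need separate work.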